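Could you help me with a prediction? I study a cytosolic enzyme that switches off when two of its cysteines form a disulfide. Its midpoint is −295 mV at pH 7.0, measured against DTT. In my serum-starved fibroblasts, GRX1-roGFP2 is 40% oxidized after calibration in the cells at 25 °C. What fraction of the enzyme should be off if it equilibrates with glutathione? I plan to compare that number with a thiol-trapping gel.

A quick calculation with the usual −280 mV would predict about 68% inactive enzyme, when the better estimate is about 50%. You could then mistake the disagreement with your gel for evidence of another reducing pathway.

That usual value describes free roGFP2. Fusing GRX1 to its N-terminus can lower the midpoint to about −290 mV. The enzyme's catalytic action moves no equilibrium, but the fusion is a physically different protein.

First, calculate the potential on the pH 7 scale: E = −290 + 12.85 ln(0.40/0.60), or about −295 mV.

Second, calculate the inactive fraction as 1/{1 + exp[(Em − E)/12.85]}, with Em = −295 mV. This gives about one half. The pH correction cancels if both disulfides share the same pH dependence.

Third, confirm the sensor's midpoint, because the shift rests on limited evidence and its mechanism is unproven. Equilibrate free and fused sensor in parallel for 2–3 hours in degassed DTT redox buffers at pH 7.0, and fit each curve. Put the sensor and your enzyme on the same DTT reference, −323 mV, before interpreting the gel.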